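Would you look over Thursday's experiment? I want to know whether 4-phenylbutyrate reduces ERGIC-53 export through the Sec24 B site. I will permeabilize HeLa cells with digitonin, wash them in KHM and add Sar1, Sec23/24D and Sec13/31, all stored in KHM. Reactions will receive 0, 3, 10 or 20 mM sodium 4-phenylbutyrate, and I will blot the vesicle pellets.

Change the buffer first. KHM's roughly 110 mM acetate can occupy the B-site arginines, potentially weakening cargo capture and masking your weakly binding drug. Run the reactions in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. You can still permeabilize in KHM, but wash and resuspend the cells in the chloride buffer, and exchange all three protein stocks into it. Equalize sodium across doses with NaCl. The size of acetate's effect is uncertain, so compare both buffers at equal ionic strength, with and without drug.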